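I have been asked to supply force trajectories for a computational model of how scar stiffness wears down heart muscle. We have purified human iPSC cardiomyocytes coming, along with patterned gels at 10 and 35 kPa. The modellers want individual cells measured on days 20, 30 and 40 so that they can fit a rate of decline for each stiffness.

Those rates could partly reflect what I feed the cells. Restoring glucose boosts early force but tends to hasten weakening and death, especially on stiff gels, and the model would blame stiffness alone. I'll therefore keep the purification medium from replating through day 40, without a glucose recovery step: glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate, changed every two days. Labs disagree about the benefit, so I'll check both media at both stiffnesses for the whole period before handing over any rates.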